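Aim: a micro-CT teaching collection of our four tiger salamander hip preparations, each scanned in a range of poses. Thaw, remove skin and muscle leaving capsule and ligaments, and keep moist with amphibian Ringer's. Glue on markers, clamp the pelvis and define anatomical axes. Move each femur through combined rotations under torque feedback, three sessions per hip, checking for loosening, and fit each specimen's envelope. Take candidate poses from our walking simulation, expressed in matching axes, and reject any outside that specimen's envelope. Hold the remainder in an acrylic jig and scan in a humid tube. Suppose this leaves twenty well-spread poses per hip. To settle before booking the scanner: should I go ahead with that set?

I am trying to picture how a pose could pass the screening and still produce a misleading scan. One route would be combining separate limits for protraction, elevation and long-axis rotation, since a hip may reach each limit alone but not all together. Here the envelopes come from combined rotations, and each specimen has its own. Matching the simulation's axes deals with the other obvious source of impossible poses.

A subtler concern is that a dissected, thawed hip under a chosen torque does not have exactly the range of a living one. Removing muscle can widen the range, while a cautious torque limit or incomplete exploration can narrow it. Repeated sessions could agree beautifully and still exclude poses that a walking salamander uses. That would matter if rejection were taken as evidence against the simulation. For this collection, however, it only removes a candidate, and twenty well-spread poses remain for each hip.

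The fitted boundary could also bridge a small unsampled region, and angles alone do not describe sliding of the femoral head. Still, the intact capsule and ligaments help seat the joint, and each scan records where the real bones actually sit. I see little reason to expect a marginal fitting error to spoil a teaching example.

Then there is the tissue itself. Repeated handling could stretch the capsule, but torque feedback and the loosening checks address that. Ringer's and the humid tube limit drying, and acrylic avoids metal artefacts. Salamander joints contain substantial cartilage, which shows poorly without contrast, so the bones will appear separated. That is normal for these scans and does not undermine a display of bone orientation.

I would go ahead and book the scanner with that set. I am fairly confident that the remaining risks are small for a collection showing a range of poses these four preparations can adopt.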